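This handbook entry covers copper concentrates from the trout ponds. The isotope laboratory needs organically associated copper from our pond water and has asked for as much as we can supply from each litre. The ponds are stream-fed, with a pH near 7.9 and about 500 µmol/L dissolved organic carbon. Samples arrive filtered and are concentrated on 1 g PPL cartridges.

1. Adjust each litre to pH 2 with trace-metal-grade HCl, because at pond pH most ligands are charged and wash through with their copper.
2. Load onto a conditioned cartridge, rinse with 0.01 M HCl, dry, and elute with methanol. Acid roughly halves copper per carbon but quadruples carbon retention, so yield should about double.
3. Check replicates against unacidified water once, because that expectation comes from rivers.
4. Tell the isotope laboratory the loading pH, because acid can redistribute copper among ligands.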